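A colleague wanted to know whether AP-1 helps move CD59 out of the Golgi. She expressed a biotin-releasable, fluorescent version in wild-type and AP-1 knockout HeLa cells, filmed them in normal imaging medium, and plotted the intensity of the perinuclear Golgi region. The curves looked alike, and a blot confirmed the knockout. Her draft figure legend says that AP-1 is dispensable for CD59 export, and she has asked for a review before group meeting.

The microtubules were intact in every dish. Cells lacking AP-1 can empty the Golgi through microtubule-dependent, apparently unsorted tubules, so her curves show only that bulk exit speed is preserved. She should repeat both lines with and without 10 µM nocodazole, applied four hours before release and maintained, and measure all stacks. If the knockout-to-control ratio of exit time constants rises in nocodazole, a bypass probably hid the defect. She should also co-release VSVG in untreated cells and look for shared tubules, which would suggest failed sorting. Until then, "dispensable" should go.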